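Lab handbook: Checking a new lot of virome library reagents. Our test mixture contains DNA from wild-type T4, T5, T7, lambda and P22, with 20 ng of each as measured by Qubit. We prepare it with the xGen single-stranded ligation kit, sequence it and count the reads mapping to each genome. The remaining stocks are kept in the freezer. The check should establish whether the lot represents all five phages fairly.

Expect T4 to take about 43% of reads, although its nominal share is 20%. Qubit appears to under-read its glucosylated, hydroxymethylated DNA about threefold, so the mixture holds extra T4.

1. Make sure the stocks are free of RNA and nucleotides, because both inflate absorbance.
2. Divide each stock's absorbance concentration by its Qubit concentration, because a high ratio exposes under-reading.
3. Divide that ratio by the typical ratio of the unmodified stocks to obtain k. This removes the ordinary disagreement between assays. Without readings, use 3 for T4 and 1 otherwise.
4. Calculate each share as k × m / Σ(k × m), where m is Qubit mass, because reads roughly follow real mass. T4 gets 60/140, and the others get about 14% each.
5. Judge the lot against these shares. Ligation recovers T4 fairly well, and severe loss is a feature of multiple displacement amplification.
6. Tolerate somewhat less T4 than predicted, because a library penalty may remain. The default factor rests on limited evidence, so prefer your measured value.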